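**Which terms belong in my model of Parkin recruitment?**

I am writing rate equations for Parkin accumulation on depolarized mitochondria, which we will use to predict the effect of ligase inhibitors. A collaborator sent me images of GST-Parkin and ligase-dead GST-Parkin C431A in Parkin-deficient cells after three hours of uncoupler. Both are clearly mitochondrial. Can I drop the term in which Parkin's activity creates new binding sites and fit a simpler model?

**Best answer**

The natural first move is to drop the term because the dead enzyme still arrives. Keep it, or you will wrongly predict that blocking catalysis leaves recruitment untouched.

GST is dimeric, and self-associating tags let C431A accumulate on scarce phospho-ubiquitin, probably by bringing along extra molecules at each site. With HA or GFP, the mutant recruits poorly because it cannot supply more ubiquitin for PINK1 to phosphorylate. Multivalency is useful for trapping transient E2 partners in foci, but it hides the very feedback you are modeling.

Ask your collaborator for wild type and C431A with both GST and a small or monomeric tag, plus GST-C431A/A320R, which should lose recruitment along with phospho-ubiquitin binding. They should include vehicle controls and score over 100 cells per condition in three experiments.

Then fit time courses from the small or monomeric tag only, setting Parkin's ubiquitin deposition rate to zero for C431A. Take no rate constants from the GST images. That rescue is documented only for overexpression in one cell line, and normal kinetics have not been established.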